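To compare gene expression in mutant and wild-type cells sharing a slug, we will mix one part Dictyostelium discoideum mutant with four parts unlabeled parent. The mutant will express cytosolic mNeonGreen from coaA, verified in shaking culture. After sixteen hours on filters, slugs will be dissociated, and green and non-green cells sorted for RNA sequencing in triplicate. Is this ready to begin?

Review: The label is verified before the cells differentiate, but relied upon afterward. Cells remodel their protein contents as they develop, and a foreign protein may be cleared even while its gene remains active.

Any mutant cell that shed its label would land in the wild-type tube. The green fraction would be small and perhaps unrepresentative, and the contaminated reference would blur real differences in expression.

This is a live risk with the chosen marker. Unfused mNeonGreen has a free C-terminus, and in that form it can vanish from most slug cells despite working well during growth. That end probably promotes degradation. Reports from other groups are mixed, so the applicants should establish what happens in their strain.

I would approve after one substitution and a pilot. Placing mNeonGreen before a partner is an option for fusions, but this label has no partner, so use Achilles, a yellow protein detectable with 488 nm excitation and a GFP filter. Develop mutants carrying each marker without any unlabeled cells, inspect about ten whole slugs apiece, and compare their fluorescence with that of growing cells at fixed settings. Start sequencing only when the unmixed, dissociated Achilles slugs fall reliably inside the positive gate.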